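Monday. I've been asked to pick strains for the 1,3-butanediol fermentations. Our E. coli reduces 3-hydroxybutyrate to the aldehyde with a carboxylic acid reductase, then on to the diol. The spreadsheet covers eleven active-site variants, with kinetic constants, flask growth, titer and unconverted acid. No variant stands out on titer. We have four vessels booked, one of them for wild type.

My instinct is to sort by turnover and get rid of that acid. But would I see acid if the enzyme were already too fast? Yes, since cells can reoxidize excess aldehyde, and aldehyde damage can stall conversion. That trouble might only emerge at the higher flux in a vessel. What I need, then, is a wide spread of activities.

Anything with healthy growth and a titer around wild type's, judged against replicate noise, stays eligible. The acid column gets no vote. I'll add columns for kcat/Km and for v = kcat × S/(Km + S) at several believable substrate concentrations, dividing each by the wild-type value.

The pick I must protect is the least active eligible variant, because any ordinary ranking would drop it. Alongside it go the flask leader and whichever variant best splits the largest remaining gap.

I have little evidence that slow will win, so I want time courses of cells, acid and diol. If the slow strain grows denser and converts more, I'll turn down wild-type expression as a separate test of overload, and rerun the winner before trusting it.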